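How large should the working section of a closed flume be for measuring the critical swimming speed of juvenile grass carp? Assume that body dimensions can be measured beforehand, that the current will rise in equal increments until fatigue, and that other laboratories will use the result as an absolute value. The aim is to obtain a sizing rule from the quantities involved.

Each measurement comes from a fish holding station in a passage that its own body partly fills. The filled fraction, called blockage, is B = πdw/(4A), for body depth d, body width w and section area A.

Let U be the critical speed at B = 0.02. At B = 0.09, juvenile grass carp reach only a little over 0.75U, although their tails have clearance. The Bell–Terhune correction adds back around a fifth of the missing amount, or roughly 0.05U. The corrected answer is thus about 0.8U, from a flume that satisfies the 10% convention.

Since correction leaves most of the deficit, the section itself must change. Setting B = 0.02 gives A = πdw/0.08. Pump flow equals area times velocity, so this takes 4.5 times the flow of a 9% section.

Where that is impractical for every trial, try B below 0.05, which is a prudent guess, and accept it only when comparison with 0.02 rules out a consequential difference. Otherwise, build to A = πdw/0.08, with even flow and a length of six fish.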